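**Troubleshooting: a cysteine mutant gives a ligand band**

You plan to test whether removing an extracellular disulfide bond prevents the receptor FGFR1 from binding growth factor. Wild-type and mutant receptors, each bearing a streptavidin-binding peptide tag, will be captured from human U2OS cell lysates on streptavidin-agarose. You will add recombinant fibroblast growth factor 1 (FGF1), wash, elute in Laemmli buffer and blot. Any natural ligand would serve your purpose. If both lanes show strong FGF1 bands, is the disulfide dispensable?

A denaturing eluate contains ligand from the beads as well as ligand from the receptor. Recombinant FGF1 binds strongly to streptavidin-agarose itself, so even a mutant that binds nothing can yield a band.

**Choose the ligand.** Incubate FGF1 and its relative FGF2 separately with empty resin at your working dose and with your washes. Blot the eluates next to known input fractions and matching wild-type receptor pull-downs.

- Keep FGF1 if its empty-resin signal is far below its signal with receptor.
- Switch to FGF2 if only FGF1 sticks. Your conclusion will then concern FGF2 binding.
- If both stick, or you later need FGF1 specifically, experiment with blocking, washes or supports and repeat the check.

**Run the comparison.** This FGF2 procedure works for tagged FGFR1 from U2OS cells, though it has not been shown to be optimal.

1. Lyse cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, with 1 mM PMSF and a protease inhibitor cocktail. Sonicate briefly and clarify.
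2. Capture the receptor on resin for one hour at 4°C. Wash with lysis buffer and then phosphate-buffered saline (PBS).
3. Add 5 µg FGF2 per sample for one hour at 4°C. Treat an equal volume of empty resin identically. Also include beads exposed to lysate without tagged receptor, to reveal binding to other captured material.
4. Wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
5. Elute in Laemmli buffer and blot for FGF2 and FGFR1.

**Read the result.** Subtract the empty-resin signal from each ligand band and divide by the captured FGFR1. If mutant and wild type look alike, titrate the ligand downward, because saturation masks differences in affinity. Call the disulfide dispensable for binding that ligand only if the mutant stays well above both controls and tracks wild type through the dilutions.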